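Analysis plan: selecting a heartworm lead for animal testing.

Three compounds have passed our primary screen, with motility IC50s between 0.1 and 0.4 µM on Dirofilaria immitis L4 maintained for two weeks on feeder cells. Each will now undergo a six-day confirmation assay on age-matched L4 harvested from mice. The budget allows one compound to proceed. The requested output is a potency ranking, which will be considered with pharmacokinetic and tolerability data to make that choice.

The screening and confirmation larvae are reared differently. Feeder cells yield motile but underdeveloped L4, and host-grown larvae can tolerate far more drug. Reusing screening doses could therefore make all three compounds look inactive and prevent any ranking.

Each series will retain one dose near its screening IC50 and extend 300–1,000-fold above it, or to the solubility limit, with most larvae at the upper doses. Ranking will use the mouse-reared IC50s, treating curves that never reach 50% immotility as lower bounds. No common multiplier will be applied, because evidence is scant and shifts may differ between compounds.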